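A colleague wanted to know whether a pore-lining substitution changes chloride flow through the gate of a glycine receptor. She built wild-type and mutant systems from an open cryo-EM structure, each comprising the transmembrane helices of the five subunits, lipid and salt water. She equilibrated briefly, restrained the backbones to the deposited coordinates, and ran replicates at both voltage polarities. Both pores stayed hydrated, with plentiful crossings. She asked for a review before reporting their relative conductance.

Her approach is appropriate. Deposited coordinates can suppress ion entry when restraints lock a compact extracellular domain with narrow side portals. That calls for about a microsecond of unrestrained, voltage-free relaxation before restraining to open snapshots. Her systems contain only the transmembrane helices, so ions reach the pore directly from solution and there are no such portals to relax. She should go ahead, dividing net transferred charge by time and comparing slopes with replicate uncertainties. The report should describe isolated pores, whose conductance tends to exceed that of the whole receptor.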